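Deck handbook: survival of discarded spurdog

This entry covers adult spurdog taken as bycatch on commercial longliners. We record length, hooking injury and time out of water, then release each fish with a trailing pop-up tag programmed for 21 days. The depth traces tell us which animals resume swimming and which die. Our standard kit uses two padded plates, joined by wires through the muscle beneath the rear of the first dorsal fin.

The 21-day duration settles the placement. Year-long tags need a front wire in the dorsal spine's basal cartilage because wires can work out of muscle after about half a year. Three weeks is far short of that, so use the standard mount.

1. Position the plates at the usual rear site, which keeps the needles clear of the spine.
2. Pass both wires above the backbone to avoid injuring it, and fasten the plates over their pads to protect the skin.
3. Let the tag just clear the fin, since excess loop invites tangling.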